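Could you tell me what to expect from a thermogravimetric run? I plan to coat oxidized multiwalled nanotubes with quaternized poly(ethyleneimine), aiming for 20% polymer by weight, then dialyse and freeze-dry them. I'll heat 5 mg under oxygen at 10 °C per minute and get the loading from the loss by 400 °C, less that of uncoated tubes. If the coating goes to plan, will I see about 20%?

You're proposing to read everything that disappears as a single ingredient. A pooled quantity like that overshoots when something else feeds into it, and a control helps only if the same thing happens there. Ecologists meet this when they total the "plant pathogen" DNA in pots of grass. Much of an apparent change can come from a fungus that probably lives on stray moss, and unplanted pots don't expose it.

Your uninvited contributor would be the carbon under the coating. Expect a figure above the true loading, which could persuade you that you had beaten your target.

With these coatings, oxidized tubes apparently burn in the same range as the polymer, although uncoated tubes hardly change. That is inferred from few materials, but a real 20% could read as 40–60%. Don't use that range as a correction.

Keep the trace as evidence of coating, and get your number from nitrogen. Order CHN analysis of the dry, dialysed product, the uncoated tubes and the very polymer you applied. The loading in percent is 100 × (N_product − N_tubes)/(N_polymer − N_tubes), provided that the product's nitrogen gain stands well clear of replicate scatter.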